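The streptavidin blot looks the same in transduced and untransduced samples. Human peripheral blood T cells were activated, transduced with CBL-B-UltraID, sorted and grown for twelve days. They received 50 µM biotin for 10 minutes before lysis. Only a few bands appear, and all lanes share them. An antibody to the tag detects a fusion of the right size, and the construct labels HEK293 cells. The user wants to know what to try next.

Expanded primary T cells can require roughly ten times the biotin and 10 to 100 times the incubation that cell lines do. A blank after 10 minutes is therefore no reason to reclone an expressed, active fusion. The shared bands are probably naturally biotinylated carboxylases.

1. Repeat the labeling with 500 µM biotin for 16 hours at 37°C, preferably from a water-based stock. For kinetic questions, try approximately 2 hours.

2. Leave the cells in standard medium with its biotin. Depleting it beforehand can provoke stress and inflammatory responses.

3. Bracket the conditions, which are provisional and may vary with the bait, by testing both 50 and 500 µM at both times. Run equally activated untransduced and GFP-UltraID cells, and omit the supplement from one sample of each population.

4. Wash out free biotin thoroughly before lysis.

The problem is solved when added biotin produces a clear CBL-B pattern that differs from the GFP control. Use the smallest dose and duration that achieve this, after verifying unchanged viability, CD69 and cytokine production.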